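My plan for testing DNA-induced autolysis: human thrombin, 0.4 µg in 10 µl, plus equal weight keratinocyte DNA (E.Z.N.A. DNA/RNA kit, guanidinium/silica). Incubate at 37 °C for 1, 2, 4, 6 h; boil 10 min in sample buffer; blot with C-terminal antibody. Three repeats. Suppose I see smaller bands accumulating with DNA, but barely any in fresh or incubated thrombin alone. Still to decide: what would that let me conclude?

Smaller bands would be fragments retaining the C-terminal epitope. Incubated thrombin alone covers spontaneous breakdown, and every sample gets the same boil, so heating would not explain accumulation over time.

Could a keratinocyte protease come along with the DNA? It would have to survive guanidinium lysis, stay on the silica through the washes and elute in active form. That is unlikely, and this type of extraction needs no added proteinase K. Residual guanidinium after normal washing should be far below denaturing levels. Meanwhile, thrombin is present at roughly 1 µM, can cleave itself and has basic exosites that bind polyanions. It is much the likeliest protease in the tube.

If the pattern holds across all three repeats in matched buffer, I can conclude that keratinocyte DNA promotes thrombin cleavage into C-terminal fragments in vitro, best explained by enhanced autolysis. I will run it as planned, record fragment sizes and plot their accumulation against the time-matched controls.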